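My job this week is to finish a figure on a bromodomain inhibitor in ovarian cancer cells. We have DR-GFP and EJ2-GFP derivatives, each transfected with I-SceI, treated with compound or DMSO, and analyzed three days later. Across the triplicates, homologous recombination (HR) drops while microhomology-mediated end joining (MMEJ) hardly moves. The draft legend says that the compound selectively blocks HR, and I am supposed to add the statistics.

That legend assumes the compound makes no green cells by itself. If it does, they could replace those lost through inhibition and leave EJ2-GFP looking flat. Triplicates and transfection normalization would preserve the error. The BET inhibitor birabresib can cause such background, though the evidence covers only one reporter line, so I need to test ours.

First, and most importantly, I will run both lines with DMSO and compound, each with and without I-SceI, at the original dose for three days. I will open the no-nuclease files first. If background is unchanged, the existing comparison is reasonable. If it rises appreciably relative to the I-SceI signal, I will label that result confounded. Subtracting each treatment's background is only approximate, since the signals may not add.

In that event, I will remeasure:

1. I will linearize non-replicating reporter plasmids in vitro, using separate colors for HR, MMEJ, non-homologous end joining (NHEJ) and an uncut transfection marker. For better polymerase theta dependence, the MMEJ substrate will have 6-base microhomologies recessed 10 bases from the break.
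2. I will pretreat for about two hours and transfect. Every treatment gets parallel wells with intact reporters to correct for effects on expression.
3. At 24 hours, I will run flow cytometry and confirm that the cell cycle is unchanged.
4. I will calculate F as positive count times mean intensity for the reporter, divided by that product for the marker. Percent repair is 100 × F(cut)/F(intact), which I will compare between compound and DMSO.
5. I will check that polymerase theta inhibition removes most MMEJ, and that DNA-PKcs inhibition nearly abolishes NHEJ while raising HR and MMEJ. Neither control can expose our compound's background.

Plasmids lack native chromatin and replication, and the exposure is shorter, so reduced repair would support chromosomal inhibition without proving it. The word "selectively" will have to wait.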